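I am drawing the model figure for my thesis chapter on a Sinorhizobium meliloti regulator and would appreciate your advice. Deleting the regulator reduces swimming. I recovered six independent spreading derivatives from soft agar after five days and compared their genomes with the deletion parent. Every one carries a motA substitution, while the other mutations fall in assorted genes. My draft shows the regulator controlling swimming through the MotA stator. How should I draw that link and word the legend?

Leave that arrow out for now. Five days in soft agar can select better spreaders even in wild type, so motA could recur without any connection to your regulator.

Run independent wild-type colonies identically, sequence their purified edge isolates and parent, and subtract inherited variants. Label genes hit in both backgrounds as probable assay adaptations, remembering that a few controls can miss one. Then see whether your assorted mutant-specific genes share an operon or pathway, which may be the real subject of your figure. Use dashed arrows marked "candidate" until rebuilt alleles confirm suppression.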